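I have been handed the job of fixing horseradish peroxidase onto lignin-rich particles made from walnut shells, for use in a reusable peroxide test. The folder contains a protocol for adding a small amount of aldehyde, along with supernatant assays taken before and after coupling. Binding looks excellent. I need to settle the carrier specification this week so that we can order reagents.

These binding figures come from subtracting leftover activity from offered activity, so enzyme ruined on the particles counts as a success. I need rates per gram of washed solid. My instinct is to keep aldehydes scarce, but the hydrophobic surface left open is probably more destructive than multipoint attachment. I will start around 1.5 mmol/g and hold a hydrophilic coating in reserve. A portion treated with borohydride beforehand will tell me whether peroxidase sticks without covalent chemistry. Since the trend may not transfer between enzymes, I will test the inherited recipe under matching conditions.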